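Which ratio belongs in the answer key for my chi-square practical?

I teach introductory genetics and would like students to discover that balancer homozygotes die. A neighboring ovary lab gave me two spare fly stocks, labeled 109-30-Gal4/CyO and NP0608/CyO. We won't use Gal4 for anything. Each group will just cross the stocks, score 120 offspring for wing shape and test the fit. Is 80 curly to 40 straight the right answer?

With those stocks, expect about 120 curly and no straight. NP0608 is a lethal allele of *sickie* (*sick*), and 109-30-Gal4 is inserted in that same gene, although neither label tells you so. They fail to complement, so you lose the straight-winged class as well as CyO/CyO. The insertion impairs the gene whether or not you use its Gal4.

Your 2:1 key requires the two non-balancer chromosomes to complement fully. For a dependable version, first cross one stock to wild type and keep the curly offspring, which are +/CyO. Intercross those for the practical, using virgin females, and 80:40 becomes the right expectation.

The original pairing would make a good complementation exercise. Students can calculate the chance of seeing no straight wings among n adults under full viability, which is (2/3)^n. If they see none, 3/n gives the approximate 95% upper limit on the frequency, or 2.5% for 120 flies.

Run a vial yourself before term. The lethality is not documented in enough detail to rule out an occasional survivor.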